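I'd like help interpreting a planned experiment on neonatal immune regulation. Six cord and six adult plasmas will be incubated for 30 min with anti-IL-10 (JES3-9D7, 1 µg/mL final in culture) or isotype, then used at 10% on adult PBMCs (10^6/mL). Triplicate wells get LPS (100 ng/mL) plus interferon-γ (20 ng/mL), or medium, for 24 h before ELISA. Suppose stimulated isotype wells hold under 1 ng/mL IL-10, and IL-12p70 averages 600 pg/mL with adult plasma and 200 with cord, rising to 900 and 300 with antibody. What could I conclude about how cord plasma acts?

I'll begin with the proportions. Cord plasma gives one third of the adult IL-12p70 with isotype (200/600) and one third with antibody (300/900). Blocking IL-10 raises both by 1.5-fold. The absolute gap grows from 400 to 600 pg/mL, but that is just what scaling both responses would do.

Could the antibody be running out, leaving cord wells suppressed? At 1 µg/mL, IgG is about 7 nM, or 13 nM in binding sites. IL-10 at 1 ng/mL is about 0.03 nM as a dimer, so I have an antibody excess of over 200-fold. The measured IL-10 omits whatever cells consumed, but even ten times more production would leave ample antibody. IL-10 arriving in the plasma, probably a few pg/mL after dilution, adds almost nothing.

Could IL-10 reach its receptor before being caught? With a rough association rate of 10^5 to 10^6 per molar per second, capture takes about one to ten minutes. Preincubation therefore covers the plasma's IL-10, and the antibody is in place hours before induced IL-10 accumulates. Some local signalling could escape, but if IL-10 caused the threefold gap, I would expect substantial neutralisation to narrow it at least partly. Instead, the antibody demonstrably works in both groups and leaves the ratio untouched. Nor are the cord wells at a production ceiling set by the cells, since the same cells can make 900 pg/mL.

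I would conclude that IL-10 restrains IL-12p70 to a similar degree in both plasmas, and that the lower response with cord plasma is largely independent of IL-10. A small contribution remains possible. The experiment does not identify the responsible factor, or distinguish an inhibitor in cord plasma from a shortage of something supportive in adult plasma. Mixing and titrating the two plasmas would address that next.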